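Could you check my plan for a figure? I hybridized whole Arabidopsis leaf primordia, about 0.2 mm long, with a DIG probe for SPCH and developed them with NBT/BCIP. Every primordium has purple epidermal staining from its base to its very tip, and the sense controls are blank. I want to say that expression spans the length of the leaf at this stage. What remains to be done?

Colour development misleads when a pale region is taken as the end of a domain, because scattered expressing cells can go unseen there. Such a boundary needs tyramide fluorescence and confocal imaging. Your staining already reaches both ends, so additional cells could not lengthen the domain.

Go ahead with the preparations you have. Photograph antisense and sense samples under identical illumination, add scale bars, and give the number and sizes of primordia examined. State in the legend that SPCH transcript is detected along the full length at this stage.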